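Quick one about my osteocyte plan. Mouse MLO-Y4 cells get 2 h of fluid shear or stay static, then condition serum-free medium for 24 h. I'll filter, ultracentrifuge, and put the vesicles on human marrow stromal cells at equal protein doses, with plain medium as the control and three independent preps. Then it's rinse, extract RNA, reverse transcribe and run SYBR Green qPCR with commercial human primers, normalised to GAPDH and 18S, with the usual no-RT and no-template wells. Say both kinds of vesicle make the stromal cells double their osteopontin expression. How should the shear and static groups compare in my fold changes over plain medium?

The fold change reflects osteopontin transcript relative to GAPDH and 18S in the rinsed stromal cells, so the main question is whether anything besides their own RNA contributes. MLO-Y4 cells express osteopontin, and their vesicles could carry mouse Spp1 messenger RNA that survives rinsing inside or on the recipient cells. The no-RT and no-template wells would not reveal this, and if shear changed the cargo, it could create a false difference between groups.

To matter, however, the delivered RNA would have to give a signal comparable to the cells' own. Marrow stromal cells already express osteopontin, whereas vesicles carry little RNA, mostly short or fragmented, with far less than one copy of a given messenger per vesicle on average. Only part of that dose stays with the cells. Mouse and human osteopontin sequences have also diverged considerably, so a human primer pair will usually meet several mismatches and amplify the mouse transcript poorly, if at all. Both abundant transfer and efficient cross-priming would be needed, which is unlikely. Aligning the primers against mouse Spp1 is an easy confirmation.

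The reference genes are more conserved, and human 18S primers will probably amplify mouse 18S. Extra reference signal would lower the apparent induction, but even a 10% shift would require vesicle-derived template equal to about a tenth of the recipient cells' own. As a rough estimate, a well yields around a microgram of cellular RNA, against nanograms or less of retained vesicle RNA, so this effect is negligible.

The shear and static groups should therefore both show about a twofold increase over plain medium, corresponding to a ΔΔCt near −1, with a shear-to-static ratio near 1. That would indicate equal osteopontin-inducing activity per unit of vesicle protein, with no additional effect of shear at this dose.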